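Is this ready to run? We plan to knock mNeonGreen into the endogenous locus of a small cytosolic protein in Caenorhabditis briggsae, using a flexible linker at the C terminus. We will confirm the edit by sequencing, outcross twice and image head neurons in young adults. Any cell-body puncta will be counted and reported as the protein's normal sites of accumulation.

Best answer: People will ask about overexpression, but using the endogenous locus avoids the extra gene copies behind that worry.

What remains is that you only ever see a modified molecule, and an addition can confer behaviour that the original lacks. Yeast geneticists encounter proteins that rescue a defect only when given a foreign tail. Nobody knows how, but a detection tag can do it too, seemingly confirming a false conclusion.

Your addition could create accumulation sites for a protein that is really diffuse. In C. elegans, free mNeonGreen forms largely immobile foci in some neuronal cell bodies, probably aggregates, although it is monomeric in vitro. Single-copy expression weakens them without abolishing them. That limited evidence covers neither your species nor knock-ins, so check before interpreting.

Add a line expressing mNeonGreen alone, matched for promoter, level, neurons and age. Make the same knock-in with monomeric EYFP (A206K), which stays diffuse in C. elegans neurons. Changing terminus is no substitute. Report puncta as possible tag aggregates until they survive the swap, are absent from the control, and match a marker or antibody.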